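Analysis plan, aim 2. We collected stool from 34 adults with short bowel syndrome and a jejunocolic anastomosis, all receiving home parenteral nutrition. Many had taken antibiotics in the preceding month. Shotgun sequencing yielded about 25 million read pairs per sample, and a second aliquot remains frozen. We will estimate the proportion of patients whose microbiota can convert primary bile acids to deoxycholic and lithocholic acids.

These communities are disturbed enough that true producers may be entirely absent. Even then, baiA, baiB, baiCD, baiF and baiH can all be detected, probably through homologs in other bacteria. Summed hits or a majority vote would inflate prevalence, so classification will rest on baiE.

We will align reads to all eight Bai proteins from Clostridium scindens, uncultured Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25, with homologs as decoys. Detection will require two independent fragments at 80% identity over 30 residues. Narrow references miss carriers, while relaxed cutoffs admit baiE-like genes outside complete operons.

After inspecting the sample-by-gene table, we will score baiE plus baiG or baiI as positive, checking that the five widespread genes accompany them. Samples lacking all three will be negative. Other patterns will be marked uncertain and their alignments reviewed. For the binary endpoint baiE will decide, because some producers lack baiG or baiI.

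This rule lacks independent validation, so we will measure bile acids in a subset of frozen aliquots, including uncertain samples.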